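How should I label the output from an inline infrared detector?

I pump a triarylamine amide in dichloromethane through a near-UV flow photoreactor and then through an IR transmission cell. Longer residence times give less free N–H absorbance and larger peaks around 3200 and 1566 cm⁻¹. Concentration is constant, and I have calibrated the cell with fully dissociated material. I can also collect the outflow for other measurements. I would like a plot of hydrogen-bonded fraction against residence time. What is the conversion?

Use α = 1 − A/(cℓε), where A is the free N–H area, c the total concentration, ℓ the cell path and ε your integrated monomer absorptivity. However, label the illuminated points "upper bound on bonded fraction".

Your two growing peaks resemble shifted amide bands, but they are characteristic of oxidised and mixed-valence triarylamines. Each radical cation seems to involve several neutral neighbours, so slight oxidation can remove a lot of free N–H intensity without demonstrating new hydrogen bonds. Flow does not change this, and taking away the radical fraction leaves the neighbours miscounted.

Run every residence time with the lamp off at the same temperature to get your baseline estimates. With it on, promptly measure the outflow at 820 nm and by EPR against TEMPO. Normalise those curves and overlay them with the 1566 cm⁻¹ growth and N–H loss. Agreement means oxidation could account for your trend. This also tests the assignments, which have little support outside chloroform.

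To call it assembly, you need extra absorption at 3290 and 1655 cm⁻¹ over the lamp-off runs, plus structural confirmation such as small-angle scattering.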